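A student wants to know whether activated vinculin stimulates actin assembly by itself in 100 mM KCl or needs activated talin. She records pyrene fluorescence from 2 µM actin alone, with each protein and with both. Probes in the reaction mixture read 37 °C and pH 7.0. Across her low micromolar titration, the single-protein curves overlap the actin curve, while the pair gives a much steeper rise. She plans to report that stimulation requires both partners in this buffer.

**When would a lack of stimulation at this salt level be misleading?**

It can mislead when KCl is the only thing brought to a cellular value and the assay remains cool and alkaline, around 20 °C and pH 7.8. Salt then weakens electrostatic binding without the help that warmth and lower pH give to assembly. The remedy is to match all three to the cell and verify the complex in low salt.

**Does that concern apply to her curves?**

It does not, because her mixture was already at 37 °C and pH 7.0. The steep curve from the pair also shows that her proteins work and that stimulation is detectable in this buffer. She has no reason to redesign the conditions.

**How should she finish the analysis?**

She should divide each maximum slope by the maximum slope of actin alone, as usual. Ratios near one for the separate proteins and well above one for the pair support her planned statement. Over the concentrations tested, stimulation in this buffer requires both partners.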